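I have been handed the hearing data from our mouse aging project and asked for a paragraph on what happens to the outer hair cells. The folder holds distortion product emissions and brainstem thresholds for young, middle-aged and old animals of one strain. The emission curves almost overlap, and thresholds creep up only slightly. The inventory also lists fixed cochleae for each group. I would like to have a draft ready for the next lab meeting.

My first impulse is to write that most cells survive, but nothing in this folder counts cells. Emissions can hold steady in old mice even where half or more are missing, so I could overstate survival two- to fourfold. Survivors may sustain the signal, or more basal cells may contribute. The explanation is unsettled, and mild threshold shifts offer little reassurance.

So I need those cochleae. I will label whole mounts for myosin VI and with phalloidin, then tally inner and outer hair cells separately per 100 micrometers at measured distances from the apex. Covering the entire spiral matters most, because the apex can empty while the base looks fine. At each place, percent survival will be 100 × old density / mean young density.

If low counts sit beside normal emissions, I will recheck the frequency map and adjacent fields, and keep the counts if they hold.

Should the tissue prove unusable, my paragraph will say that amplitudes were maintained at the tested levels, survival was not assessed, and substantial loss remains possible.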